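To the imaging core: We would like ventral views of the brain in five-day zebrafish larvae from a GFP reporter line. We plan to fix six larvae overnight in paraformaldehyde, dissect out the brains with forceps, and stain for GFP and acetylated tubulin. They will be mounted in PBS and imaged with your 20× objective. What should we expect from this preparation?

You might fear that the eyes and jaw will block the view, but your dissection removes both.

Freeing specimens one at a time can become the bottleneck of an experiment, because the labour grows with every animal. A hundred larval brains take over eight hours. At that scale we would fix in 2% trichloroacetic acid and digest briefly with collagenase, so that gentle swirling releases the brains together, at some cost to bright-field detail and certain antigens.

That bottleneck needs large numbers, and you have six larvae. Expect about half an hour of dissection, and brains whose labelled ventral tracts are open to the objective. A batch method would have almost no labour to save. Fix in paraformaldehyde, dissect and stain as you propose, and bring the brains mounted ventral side towards the coverslip.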